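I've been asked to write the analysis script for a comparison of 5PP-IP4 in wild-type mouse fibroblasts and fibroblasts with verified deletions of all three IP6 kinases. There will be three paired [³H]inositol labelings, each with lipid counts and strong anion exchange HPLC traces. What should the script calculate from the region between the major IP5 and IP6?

Compensation by another isoform would be the first worry, but all three are gone. What bothers me is that a script knows compounds only by their windows, and will merge any that behave alike. Size checks on antibody Fab do this, passing inactive heavy-chain pairs as good product. My equivalent would be other inositol phosphates, making the knockout's loss look too small.

In one human line, complete kinase loss removes most of the 5PP-IP4 peak, leaving what is probably a co-eluting compound, while the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak grows. For fibroblasts, I can only suspect the same.

I'll request both standards and fine fractions before the runs, and give each peak its own window. The script will divide by lipid counts, then by the paired wild type, which should reveal any opposing changes. From the 5PP-IP4 ratio, R, it will report 1 − R as the kinase-dependent share, assuming constant background, and label any remnant "unidentified".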